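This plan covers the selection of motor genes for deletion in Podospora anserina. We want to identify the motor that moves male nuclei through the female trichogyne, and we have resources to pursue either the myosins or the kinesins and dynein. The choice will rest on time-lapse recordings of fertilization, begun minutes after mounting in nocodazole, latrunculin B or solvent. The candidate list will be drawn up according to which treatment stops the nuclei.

No motor family will be excluded until microtubule loss is verified. At a yeast-style 50 µM nocodazole, remaining bundles could sustain migration and wrongly eliminate kinesins and dynein. Podospora bundles can persist at 175 µM, so we expect to need about 350 µM. Because findings differ among laboratories, we will first expose tubulin-GFP trichogynes to an approximately twofold series spanning 30 to 350 µM, prepared from 33 mM stock. Only recordings at the lowest dose that clears bundles within our mounting delay, compared with equal-DMSO controls, will inform that decision.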